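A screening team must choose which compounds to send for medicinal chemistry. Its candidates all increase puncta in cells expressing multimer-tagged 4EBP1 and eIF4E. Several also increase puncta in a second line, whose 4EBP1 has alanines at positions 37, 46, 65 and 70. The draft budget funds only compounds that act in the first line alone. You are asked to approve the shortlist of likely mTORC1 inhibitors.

Keep the compounds that act in both lines under consideration.

**1. Why can't the second line exclude them?** Real mTORC1 inhibitors also raise its puncta, probably because additional regulated sites remain.

**2. What would give constitutive puncta?** Convert all remaining 4EBP1 serines and threonines to alanine. Substituting alanines for the RAIP docking motif also works, with thinner evidence.

**3. What should precede approval?** Because laboratories report mixed results, test the old and new controls with and without Torin1. Then choose compounds by blotting endogenous phospho-S6K and phospho-4EBP1.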